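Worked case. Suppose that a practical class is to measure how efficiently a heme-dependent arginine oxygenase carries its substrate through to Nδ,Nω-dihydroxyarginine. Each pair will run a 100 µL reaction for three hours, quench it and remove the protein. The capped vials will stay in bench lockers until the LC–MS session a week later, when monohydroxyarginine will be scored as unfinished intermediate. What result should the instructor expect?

The exercise assumes that a stopped reaction keeps its composition for a week. Removing a catalyst, however, leaves uncatalysed chemistry free to proceed, and a susceptible compound is gradually replaced by its products. Crystallographers occasionally meet this when a trifluoromethyl group turns into a carboxylic acid during weeks in wet solvent, so that the crystal contains a different compound from the one dissolved.

In the lockers, the susceptible compound is the very product being measured. Expect little or none to remain, and expect an enlarged monohydroxyarginine signal. The class would conclude that the enzyme stalls after one oxidation, and might take any Nω isomer as proof that it can start at either nitrogen.

Dihydroxyarginine probably reverts to monohydroxyarginine without enzyme, so some of the supposed intermediate may be the remains of finished product. Move the first LC–MS run to the day of the reaction, with the same short delay for every pair. Include an internal standard, and distinguish the isomers by MS/MS fragments checked against standards, because they can coelute. Then leave the same supernatants at room temperature and reinject them after a few hours, the next day and at the following week's session. Have students identify which species grow as dihydroxyarginine disappears before they label anything an intermediate.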